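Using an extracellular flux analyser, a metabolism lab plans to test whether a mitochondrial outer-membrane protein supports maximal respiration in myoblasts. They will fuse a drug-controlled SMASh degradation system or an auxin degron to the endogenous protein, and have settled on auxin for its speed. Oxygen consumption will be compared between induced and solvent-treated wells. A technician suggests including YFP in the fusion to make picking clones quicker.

**What could YFP cost them?** It could partly disable the protein. If peak respiration demands full activity, solvent wells would already be compromised and induction would change little, even while another phenotype responded clearly.

**Which construct should they build?** They should attach only a linker, minimal degron and short epitope. A separately expressed resistance marker and genotyping will find clones, and an epitope immunoblot will show depletion.

**Is that construct certain to be safe?** No. They should measure maximal respiration in parental and tagged cells, with and without auxin, and look for matching baselines and an unresponsive parent.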